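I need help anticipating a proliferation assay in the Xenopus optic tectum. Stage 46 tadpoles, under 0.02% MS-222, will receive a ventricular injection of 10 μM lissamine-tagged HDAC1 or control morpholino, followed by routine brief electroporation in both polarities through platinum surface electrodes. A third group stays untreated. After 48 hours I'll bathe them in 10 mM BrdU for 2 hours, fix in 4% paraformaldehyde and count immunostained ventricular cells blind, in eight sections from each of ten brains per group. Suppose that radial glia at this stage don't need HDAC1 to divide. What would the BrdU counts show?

Let's start with what these methods need from the tissue. Ventricular electroporation needs a cavity that holds the reagent, with target cells lining it, and tectal radial glia sit exactly there. The lissamine tag lets us see delivery. BrdU labelling was largely established by injecting mammals or treating cultured cells, so bathing relies on the compound reaching the brain. A small, permeable tadpole in 10 mM BrdU meets that need, and two hours is enough to label cells in S phase. Proliferation declines as the animals approach stages 48 to 49, but it continues, and all three groups age together.

Next we should ask whether the pulses themselves could change division, by killing progenitors or provoking repair. To alter our answer, that effect would have to be substantial and still present two days later. Routine brief pulses are well tolerated in this preparation, membranes reseal quickly, and our BrdU pulse samples only the end of the recovery period. Both morpholino groups also receive the same injection and pulses, so any residual effect is shared. Comparing control morpholino with untreated animals would reveal it, and we expect it to be small.

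We might also worry about sequence-specific morpholino toxicity, which a control sequence cannot exclude. That is mainly a concern at high doses, however. We are injecting only 10 μM, which is diluted in the ventricle and enters only some cells, so toxicity sufficient to lower the overall count is unlikely. The low dose matters more for interpreting a negative result, because we would need evidence of HDAC1 depletion before concluding that it is dispensable.

If radial glia don't need HDAC1 to divide, we should see clear ventricular BrdU labelling with similar counts in all three groups. The HDAC1 morpholino brains should be near 100% of both the control morpholino and untreated values, within ordinary variation between animals.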